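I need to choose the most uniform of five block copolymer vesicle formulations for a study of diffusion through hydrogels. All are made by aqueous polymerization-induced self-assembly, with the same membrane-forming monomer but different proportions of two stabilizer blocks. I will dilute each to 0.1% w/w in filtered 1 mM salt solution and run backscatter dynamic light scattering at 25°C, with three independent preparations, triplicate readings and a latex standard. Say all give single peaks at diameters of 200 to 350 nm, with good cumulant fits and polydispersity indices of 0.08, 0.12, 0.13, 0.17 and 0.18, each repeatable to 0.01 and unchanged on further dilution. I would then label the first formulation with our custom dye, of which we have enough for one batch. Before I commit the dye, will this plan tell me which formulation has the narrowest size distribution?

Your replicates would establish that 0.08 and 0.12 are different readings. Stability on further dilution makes multiple scattering, particle interactions and progressive disassembly unlikely, while the single peaks and good fits argue against dust or gross aggregation. What remains is whether a lower reading means a narrower distribution for hollow particles of this size.

Light scattering weights each vesicle by the light it sends to the detector. At diameters of 200 to 350 nm, waves scattered from different parts of the same shell interfere strongly. Assuming a typical 633 nm laser and detection at 173 degrees in water, the scattering vector is about 0.026 per nanometre. A thin shell has its first intensity minimum when that value times its radius equals pi, which corresponds to a diameter near 240 nm. Membrane thickness and a different laser would move the minimum, but it would probably still fall within your distributions.

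Some sizes in each sample will therefore be nearly invisible. If the minimum falls on one flank of a broad distribution, it can suppress that flank and make the sample look narrow. If it falls near the centre, it removes the middle and emphasizes the edges, making the sample look broader, without necessarily producing two resolvable peaks. Because your formulations can differ in mean size and wall thickness, the distortion need not be shared, even with the same membrane monomer. It would repeat perfectly in every preparation, and a nearly uniform latex standard would not expose it.

Could it change the winner? Taken literally, indices of 0.08 and 0.12 imply relative widths of about 28 and 35 percent. Such uneven weighting could readily reverse that gap. The first formulation may still be the best, but I would not trust this ranking with your only batch of dye.

Hold the dye and measure diameters for all five by cryogenic electron microscopy, which avoids collapse on drying. Count several hundred vesicles each, sampling across ice thicknesses because thin ice excludes large ones. Then label the formulation with the smallest spread relative to its mean.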